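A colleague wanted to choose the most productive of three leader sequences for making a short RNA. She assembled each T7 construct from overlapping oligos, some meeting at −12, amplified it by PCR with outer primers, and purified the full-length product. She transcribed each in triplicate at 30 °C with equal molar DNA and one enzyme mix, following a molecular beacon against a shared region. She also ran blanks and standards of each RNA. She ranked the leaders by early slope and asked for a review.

A full-length PCR product has two continuous strands, whatever oligos it was first assembled from. That settles the one special concern about junctions at −12. When oligos are merely annealed, such a junction remains a nick, and its strand matters. A template nick leaves transcription close to that of an intact promoter, whereas a non-template nick can roughly double response times at 30 °C. Constructs split on different strands could then give a misleading ranking of leaders.

Her constructs were amplified, so the original junctions are absent from the DNA she transcribed. Ranking by early slope is the right approach, and the review follows the ordinary steps.

1. Subtract the blank from each trace at each time point, because closed beacon contributes some fluorescence and the baseline can drift.
2. Convert fluorescence to concentration with the standard for the matching RNA. A leader can change folding and therefore how well the beacon binds, even when its target region is shared.
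3. Select an early linear interval after the plate has reached temperature and well before free beacon runs short. Apply the same selection rule to every well.
4. Fit a straight line to each replicate. The production rate is the change in RNA concentration divided by the elapsed time. Leave out the plateau, where fast and slow reactions can look alike.
5. Report the three individual rates for each leader with their mean and standard deviation. DNA and enzyme were matched, so no further normalization is needed.
6. Choose the leader with the highest rate. If the top two differ by little compared with the replicate scatter, treat them as tied or repeat them with fresh DNA preparations.

Her analysis can go ahead as she designed it. She has no reason to reorder oligos or adjust any rate for where the assembly junctions once lay.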